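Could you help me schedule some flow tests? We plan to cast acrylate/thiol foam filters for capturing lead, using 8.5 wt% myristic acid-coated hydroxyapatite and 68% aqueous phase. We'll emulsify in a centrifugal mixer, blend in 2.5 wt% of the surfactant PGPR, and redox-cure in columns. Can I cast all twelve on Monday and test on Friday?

Your week depends on a scarce stabilizer reaching droplets that another has already coated. A latecomer can have little effect, probably because it struggles to get through the existing shell. Here the mineral forms that shell, and PGPR is meant to open the pores, so you could reach Friday with twelve handsome plugs that pass no water. Premixing the two has its own risk, since it can prevent a stable emulsion.

Dilute the PGPR with an equal mass of the recipe's thiol. Shake two thirds of the water into the particle dispersion in two portions, add the PGPR, then shake in the last third. Use 25-second bursts by hand, as centrifugal mixing may not emulsify this system.

Labs report mixed results, so spend Monday comparing early, intermediate and final addition at equal dose. Book the twelve columns once electron microscopy shows windows between pores.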